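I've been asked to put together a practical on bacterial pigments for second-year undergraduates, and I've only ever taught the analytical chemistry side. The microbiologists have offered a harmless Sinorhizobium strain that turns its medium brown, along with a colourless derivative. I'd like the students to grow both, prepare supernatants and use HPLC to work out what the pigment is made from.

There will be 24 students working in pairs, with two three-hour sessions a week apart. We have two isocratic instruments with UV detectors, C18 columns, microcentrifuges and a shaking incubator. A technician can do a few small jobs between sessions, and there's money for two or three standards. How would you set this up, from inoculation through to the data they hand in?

I'd have students compare both strains against tyrosine, homogentisate and L-DOPA standards. Pilot it first, because Sinorhizobium can make pigment from either of the last two, and DOPA may never accumulate. Include samples before, at and after first colour to find this strain's best harvest time.

- In session one, pairs inoculate both strains into TY with 0.4 g/L tyrosine (30 °C, shaking) and run standards.
- At first browning, unless the pilot says otherwise, the technician spins samples of both strains, acidifies the supernatants to pH 2 to 3 and freezes them, since homogentisate can disappear while cultures are still darkening. Keep pilot samples as spares.
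- In session two, pairs read A400 on the final supernatants, then spin and inject both frozen samples. Try 5% methanol in 0.1% formic acid, 1 mL/min and 280 nm. Ten-minute runs take two hours per instrument, leaving time for a medium blank and spike.

Students hand in labelled chromatograms, a concentration estimate and a justified precursor identification.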